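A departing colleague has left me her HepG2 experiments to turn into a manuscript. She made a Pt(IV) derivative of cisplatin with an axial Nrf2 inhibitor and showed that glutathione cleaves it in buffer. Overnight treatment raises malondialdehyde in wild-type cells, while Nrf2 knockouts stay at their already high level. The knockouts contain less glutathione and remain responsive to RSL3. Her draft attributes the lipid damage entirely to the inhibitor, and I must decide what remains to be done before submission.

I should compare drug uptake and payload release in the two genotypes, with free cisplatin alongside, before keeping her claim. Removing Nrf2 can weaken the cell's reducing supply, and a prodrug that stays intact would give the same flat result as a missing target. Neither the high starting malondialdehyde nor the RSL3 response separates those possibilities.

1. I will set up five matched treatments per genotype: vehicle, conjugate, cisplatin, inhibitor, and both free agents together. A Pt(IV) analogue without the inhibitor would still need reducing, so it cannot serve as the bypass. Knockouts that respond to cisplatin but ignore the conjugate would point toward an entry or activation problem.

2. Most of my effort goes into harvests before, at and after her overnight endpoint, in case release is merely slow. ICP-MS will give platinum accumulation, and LC-MS will give intact conjugate and detached inhibitor. Less release from an equal platinum load means activation is impaired. Only if both are comparable does her result support target dependence.

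3. I will record absolute glutathione in every group, express its loss as 1 − treated/vehicle, and show starting malondialdehyde with each fold change. Low glutathione proves no activation defect, just as a normal level would exclude none. Her buffer assay cannot identify the reductant in living cells, where protein cysteines may dominate.

4. Because the literature is divided on glutathione's role, our compound might activate perfectly well. I will test its requirement by giving wild-type cells buthionine sulfoximine and measuring entry and release again. Viability would not answer this.

5. I will overexpress Nrf2 to challenge the target while preserving reduction. An effect that weakens without vanishing suggests partial dependence. Should the free inhibitor suppress Nrf2 targets yet leave malondialdehyde unchanged, it may be sensitizing cells to platinum.

Meanwhile, I am cutting her conclusion back to the observation that the knockouts did not respond.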